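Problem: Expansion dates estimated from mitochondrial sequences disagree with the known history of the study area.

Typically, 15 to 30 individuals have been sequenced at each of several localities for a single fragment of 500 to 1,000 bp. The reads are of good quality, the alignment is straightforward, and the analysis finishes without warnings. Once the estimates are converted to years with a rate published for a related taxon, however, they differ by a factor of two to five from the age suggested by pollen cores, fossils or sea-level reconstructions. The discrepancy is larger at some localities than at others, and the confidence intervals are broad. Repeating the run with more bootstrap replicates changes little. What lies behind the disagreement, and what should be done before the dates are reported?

The likeliest cause is the borrowed rate. Rates calibrated on splits millions of years old are often several times slower than those that apply over millennia, making expansions look too old. However, a shared rate cannot explain differences among localities, which probably reflect the noise in a single short locus. More bootstraps add no information.

Before reporting, work through these checks:

1. Check the conversion. In t = tau/(2u), u is the per-lineage rate for the whole fragment. Using pairwise divergence halves the date, and confusing generations with years also rescales it.
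2. Compare the localities. A consistent offset implicates the rate, whereas scatter with overlapping intervals suggests noise. Pool localities that are undifferentiated.
3. Inspect the haplotype network and mismatch plots, per locality and pooled. Mixed lineages can inflate tau, so analyse distinct clades separately and date only those with evidence of growth. If two nonzero peaks recur, tau tends to follow whichever dominates locally, even when the fit test passes, so do not average the estimates. The peaks could reflect successive expansions or old subdivision, so simulate one and two expansions and look for contact zones before dating either.
4. Recalculate across a plausible range of rates, preferably including one from ancient DNA or an independent recent calibration. A Bayesian skyline analysis can incorporate that uncertainty.

Report tau, its interval and the dates under each rate, without tuning the rate to the event you are testing. If the disagreement survives, the expansion may belong to a different event. Distinguishing the two will usually take many nuclear loci, so until then treat the dates as approximate.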